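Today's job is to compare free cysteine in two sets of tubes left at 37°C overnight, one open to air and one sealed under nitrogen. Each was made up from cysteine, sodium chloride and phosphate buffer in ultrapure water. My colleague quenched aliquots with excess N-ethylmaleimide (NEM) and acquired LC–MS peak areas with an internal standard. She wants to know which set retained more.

A Cys–NEM peak counts free cysteine plus any that reversible carbonyl adducts release during capping. In cells given pyruvate, that can conceal a fall in the free pool, and I would turn to NEM-free extracts and cysteine's triose phosphate conjugates. These tubes contain no pyruvate or other aldehyde or ketone, so there is no such reservoir. Cysteine oxidised to cystine will not be released by NEM either. I will divide her Cys–NEM areas by the internal standard's and compare the two sets directly as free cysteine.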